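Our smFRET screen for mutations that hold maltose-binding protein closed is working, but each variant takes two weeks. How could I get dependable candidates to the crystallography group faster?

I'd put a plate assay in front of smFRET, assuming most of those two weeks goes on preparing and measuring variants individually. Purify 24 to 48 in parallel on nickel resin, unlabeled, and titrate maltose by tryptophan fluorescence. Mutations away from the pocket that favor closure usually tighten binding.

Add a thermal shift assay to drop unstable proteins. Run wild type and your already characterized variants first to check that the affinity ranking matches smFRET. If it doesn't, titrate the mismatched variants labeled and unlabeled, since the dyes might be helping to hold them closed and won't be in the crystals. If labeling makes no difference, use ensemble FRET with and without maltose.

Confirm only the best three to five by smFRET, and send their versions without labeling cysteines for crystallization trials at the same time. Avoid amylose purification, because tight binders retain maltose and can look closed for the wrong reason.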